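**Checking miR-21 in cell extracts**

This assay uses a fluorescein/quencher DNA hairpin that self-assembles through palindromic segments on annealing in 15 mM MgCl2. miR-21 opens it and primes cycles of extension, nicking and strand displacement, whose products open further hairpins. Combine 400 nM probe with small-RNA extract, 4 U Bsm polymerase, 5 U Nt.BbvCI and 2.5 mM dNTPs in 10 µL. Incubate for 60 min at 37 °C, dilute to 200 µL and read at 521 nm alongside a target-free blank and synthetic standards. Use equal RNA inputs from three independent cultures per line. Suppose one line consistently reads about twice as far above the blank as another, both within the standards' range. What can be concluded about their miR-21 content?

The blank and standards differ from the extracts in lacking cellular RNA and any extraction carry-over. Subtracting the blank removes incomplete quenching and probe-only amplification, including any primed through the palindromes, but it cannot remove signal triggered by other RNAs. To explain the result, that signal would have to rival the specific signal and differ consistently between lines. This is unlikely, because efficient triggering requires both enough complementarity to open the hairpin and an extendable, paired 3′ end. Unrelated RNAs rarely offer both, the miR-21 sequence in the precursor is largely paired and internal, and mature miR-21 is usually abundant.

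Carry-over could also slow the enzymes. The twentyfold dilution makes optical interference minor, but comes too late to relieve inhibition. Shared inhibition would bias absolute amounts against clean standards while preserving the ranking. Reversing the ranking would require substantially greater inhibition in one line across three independent cultures, which is improbable with equal inputs of similarly purified RNA. Spiking synthetic miR-21 into each extract would check recovery if absolute amounts matter.

The remaining assumption is that amplification gain cancels in a ratio. It need not, because products open further hairpins while the supply of probe is finite. If the response is roughly logarithmic, twice the net fluorescence could represent far more than twice the target. This could substantially alter the fold difference, but both readings lie within the standards' range, so the measured curve provides the conversion.

The brighter line can reasonably be concluded to contain more miR-21 per unit of input RNA. The size of the difference should be obtained by interpolating each culture's reading on the standard curve and comparing the resulting concentrations. It is about twofold only if net fluorescence is proportional to concentration over that interval, and it is not a per-cell difference unless RNA yields per cell are similar.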